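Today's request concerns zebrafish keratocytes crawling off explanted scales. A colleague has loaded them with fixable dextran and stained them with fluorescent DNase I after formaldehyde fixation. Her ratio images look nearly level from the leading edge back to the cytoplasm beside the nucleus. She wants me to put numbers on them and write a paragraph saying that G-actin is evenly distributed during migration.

A level ratio does not yet convince me that monomer is level. This probe also decorates pointed ends, which fill the lamellipodium, and mitochondria, which crowd the cell body and displace dextran. An inflated body value could hide a real excess at the front. The bias seems to run that way in growth cones, but the evidence is narrow and keratocytes could do the opposite.

I need matched coverslips, one set fixed first and one stripped of soluble actin while alive. For the latter I will use 3–5 minutes of 1% Triton X-100 in PIPES stabilizing buffer with PEG, phalloidin, and taxol, at an osmolarity suited to fish cells, followed by one wash and fixation. Staining and camera settings must match, and I will mask nuclei because the probe binds DNA.

With background removed, I will calculate f = extracted/fixed-first mean DNase I separately for front and body, leaving out the lost dextran. If the body's f is greater, her images probably conceal frontal enrichment. If the front's is greater, they may conceal depletion. Similar fractions would let me write her paragraph.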